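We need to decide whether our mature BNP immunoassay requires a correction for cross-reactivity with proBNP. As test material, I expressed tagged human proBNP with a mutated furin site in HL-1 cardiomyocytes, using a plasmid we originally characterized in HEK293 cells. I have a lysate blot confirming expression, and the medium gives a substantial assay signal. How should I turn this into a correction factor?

Most people would divide apparent BNP by the proBNP concentration, but that assumes the mutant stays intact. HL-1 proteases might cut at sites that HEK293 cells spare, making mature-sized peptide look like precursor cross-reactivity. Search the full precursor for other arginine pairs spaced by two residues, and choose an antibody recognizing the predicted products. Run reduced medium from vector, wild-type and mutant cultures of both lines on a peptide-resolving blot, and calculate mature / (mature + precursor). Derive your correction only from material with negligible mature peptide, changing host or construct if necessary.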